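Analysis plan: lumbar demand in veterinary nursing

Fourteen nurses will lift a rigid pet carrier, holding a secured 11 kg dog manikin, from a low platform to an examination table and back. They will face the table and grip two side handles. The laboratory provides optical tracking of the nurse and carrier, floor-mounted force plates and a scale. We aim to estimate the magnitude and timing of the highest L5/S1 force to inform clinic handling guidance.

Rationale. The conventional load per hand is F = −(m/2)(a − g), where m is the loaded carrier's mass, a its acceleration and g the gravity vector. It omits the support that a surface provides during transfer. The resulting spinal peaks tend to be excessive, by up to around 25%, and to fall too early in pickup and too late in placement. Our primary outcomes will therefore rest on measured hand loads.

Measurement. Each handle will carry a six-axis load cell sampled in synchrony with ground reactions. Carrier markers will be used to map forces, moments and application points into laboratory coordinates. These will enter inverse dynamics as external loads for the full cycle, with no carrier mass added.

Segmentation. Trials lacking handle data will use the formula and be analysed separately. The carrier's vertical trajectory will define pickup and placement, although movement onset will not be taken as proof of full support. Each phase will be divided into quarters, with separate early and late peaks. Modelled peaks in the first and fourth quarters will remain provisional regardless of repeatability.

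Quality control. We will compute the vertical pelvis residual, the artificial force required for dynamic balance. Its peak and root-mean-square (RMS) must fall below 5% of the peak and RMS net external force, respectively. An acceptable RMS will not excuse a failed peak, because averaging obscures brief errors. Spinal loads coinciding with spikes will be flagged as unreliable.

Reporting. Mid-phase estimates will carry greater confidence but will not replace the task maximum. Unvalidated transfer peaks will be described as uncertain in magnitude and timing, with overestimation more likely, and will not inform injury-limit comparisons or lifting-aid settings.

Local verification. Evidence for the bias is sparse, conflicting and based on simulated resultant force rather than measured compression. We will apply no correction factor, and will instead reprocess instrumented trials with the formula to quantify any discrepancy. Conclusions will cover symmetric handling only.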